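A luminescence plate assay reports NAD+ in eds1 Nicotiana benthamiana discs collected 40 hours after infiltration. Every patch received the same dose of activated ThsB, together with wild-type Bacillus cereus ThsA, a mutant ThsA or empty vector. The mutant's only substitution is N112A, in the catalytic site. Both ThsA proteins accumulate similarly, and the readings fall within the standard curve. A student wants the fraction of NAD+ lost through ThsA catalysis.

Each reading reflects the leaf's own metabolism, infiltration, ThsB and any ThsA activity. A mutant reference can mislead when its SLOG pocket is altered, because that may release the NADase. Here the substitution disables catalysis and leaves the sensor intact, so the ordinary comparison holds. After blank correction and conversion to NAD+ per tissue mass, let C be the N112A value and W the wild-type value. The other influences are shared, so the loss due to ThsA is C − W. Calculate (C − W)/C for each replicate and report the mean and spread.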